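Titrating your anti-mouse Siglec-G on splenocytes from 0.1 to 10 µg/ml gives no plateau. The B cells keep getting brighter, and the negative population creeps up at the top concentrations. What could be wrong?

Most likely, nonspecific binding at the top concentrations is hiding the plateau. B cells carry FcγRIIb, so block with anti-CD16/32 for 10 minutes first. Dead cells and antibody aggregates are the next suspects, so add a viability dye, spin the antibody at 10,000 g for five minutes, and wash twice after staining.

Repeat with twofold dilutions on a million cells per tube, comparing B cells with T cells. Choose the concentration with the best stain index, even if the B cells are still brightening, as a modest affinity antibody may not saturate.

If the signal keeps climbing, run a matched isotype or, ideally, knockout splenocytes. A parallel rise means background, while a flat control suggests real binding below saturation.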